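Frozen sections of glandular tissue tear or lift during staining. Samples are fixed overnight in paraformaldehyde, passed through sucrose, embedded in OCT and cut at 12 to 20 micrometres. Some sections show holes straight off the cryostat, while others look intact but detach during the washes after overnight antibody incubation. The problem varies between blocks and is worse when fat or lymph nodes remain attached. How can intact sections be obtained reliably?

The likeliest cause is attached fat, which stays soft at normal cryostat temperatures and adheres poorly to glass. Trim it away before fixation, along with any unwanted lymph nodes. If it must stay, cut at minus 25 to 30°C with a fresh blade, rather than the usual minus 20°C.

Holes can also come from incomplete cryoprotection or slow freezing. Leave tissue in 30% sucrose until it sinks, allowing 48 hours for fatty pieces that float. Give it an hour or two in equal parts sucrose and OCT, blot, embed, and freeze in isopentane on dry ice.

Lifting usually reflects insufficient drying. Cut at 10 to 12 micrometres onto fresh Superfrost Plus slides and dry for one to two hours at room temperature. Postfix for ten minutes in 4% paraformaldehyde if your antigens tolerate it. Keep Triton near 0.1%, incubate in a humid chamber, and wash in jars without shaking.

To distinguish the causes, inspect a fresh section. Tears confined to fat implicate temperature, fine holes throughout indicate ice damage requiring new blocks, and parallel chatter suggests a cold block or loose blade. Compare drying times on adjacent sections before using valuable samples.

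If sections still lift, try gelatin-coated slides or tape transfer. For very fatty glands, paraffin is more reliable, provided the antibodies work after retrieval.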